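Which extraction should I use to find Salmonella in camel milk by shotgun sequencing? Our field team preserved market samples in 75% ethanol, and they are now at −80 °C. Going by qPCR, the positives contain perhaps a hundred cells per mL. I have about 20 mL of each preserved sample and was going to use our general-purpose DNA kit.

Try HostZERO host depletion first. Total extraction will give overwhelmingly camel reads and may miss your target. The ethanol is no reason to dismiss selective lysis, because preserved bacteria can retain enough DNA through the nuclease step to be strongly enriched.

Mix a thawed sample and spin 4 mL at 16,000 × g. Remove all the supernatant and take the pellet up in 200 µL of PBS. Finish the kit's depletion stage, bead beat for 3 minutes at 50 Hz in a precooled mill, and purify. For TruSeq Nano, use a fixed 50 µL if the DNA is under 2 ng/µL. Classify with Kraken2 and verify Salmonella hits by BLAST.

Support for using this after ethanol is limited to one species and one kit, so you may lose some target. Run a few splits with and without depletion, plus unspiked milk and a control spiked before preservation. Continue if Salmonella reads per million increase and stand well above background. Sequence kit blanks as well, since reagent DNA can pass for enriched Pseudomonadaceae.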